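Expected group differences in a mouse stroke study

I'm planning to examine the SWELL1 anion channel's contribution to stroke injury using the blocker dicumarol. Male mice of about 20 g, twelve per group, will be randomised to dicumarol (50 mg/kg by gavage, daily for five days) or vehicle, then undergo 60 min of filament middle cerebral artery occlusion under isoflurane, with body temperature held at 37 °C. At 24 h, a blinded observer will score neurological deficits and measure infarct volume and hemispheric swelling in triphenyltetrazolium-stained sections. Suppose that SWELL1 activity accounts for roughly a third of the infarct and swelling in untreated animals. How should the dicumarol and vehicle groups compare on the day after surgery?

Let's start with the channel. If SWELL1 accounts for a third of the injury, complete and selective block would leave infarcts and swelling at about two thirds of vehicle values. That is a ceiling on the benefit from block, since dicumarol is heavily bound to albumin and brain exposure may be limited.

Now we add what else the drug does. Dicumarol inhibits vitamin K epoxide reductase, preventing production of functional factors II, VII, IX and X. These turn over within hours to about a day in mice, so five daily doses allow ample time for depletion. At 50 mg/kg, we should expect substantial anticoagulation by surgery. Could that reduce microvascular thrombosis and masquerade as protection through SWELL1? With mild anticoagulation it might, but here bleeding is the larger concern.

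We are dissecting the neck, opening an artery, advancing a filament that can injure intracranial vessels, and then reperfusing vessels damaged by an hour of ischaemia. Normally minor leaks can become wound bleeds, subarachnoid haemorrhage or bleeding into the infarct. A 20 g mouse has only roughly 1.5 ml of blood, so losing a few tenths of a millilitre matters, and far less inside the skull can kill. That can readily outweigh a one-third benefit. Blood also confuses the red and white tetrazolium boundary, while early deaths remove the worst animals from measurement.

So we should expect the dicumarol group to have more haemorrhage and more deaths by 24 hours, with survivors likely showing similar or worse deficits and swelling. Any smaller infarcts among survivors could not be credited to SWELL1. We should not operate on this regimen as planned. Conditional Swell1 deletion would test the question more directly, or we could pilot acute local brain delivery after confirming normal prothrombin times, recording haemorrhage and mortality as outcomes.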